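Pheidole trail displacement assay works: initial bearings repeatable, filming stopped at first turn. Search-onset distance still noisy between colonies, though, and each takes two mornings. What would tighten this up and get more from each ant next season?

Keep filming past the first turn. A single turn is a noisy marker of search onset, since a bump or a brief cast can trigger it, and stopping there discards the search itself. Record three to five minutes per ant, or until she leaves the field. You then get the search centre, usually a steadier estimate of where she expects the goal, plus search spread, loop size and speed from the same release.

Use a fixed overhead camera at 25 or 30 frames per second, with scale markers at ground level. Check that minors remain trackable across a field wide enough for the loops. Resample paths at equal distances and, for straight trails, define onset by one rule, for example a departure of at least 90 degrees from the initial course that is sustained for 5 to 10 cm. Tune that on pilot tracks, then freeze it. Calculate the centre as the median position over the same length of search path for every ant.

Next, standardise what she has experienced. Use the same nest-to-feeder distance, trail shape, bait and capture point, and take only homebound minors carrying similar crumbs. If natural trail lengths must differ, include length as a covariate. Release onto a fresh or cleaned surface, since leftover pheromone can alter turning, and log surface temperature at each run.

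Map any bends, too. In Veromessor, the first sharp turn can be a switch to the trail's next leg, even without pheromone or familiar views. Pheidole may differ, so check each bent trail's post-turn headings with a Rayleigh test. Scatter is consistent with search, but if they cluster on the next leg's bearing, score onset at the later turn where they scatter. Judge by bearing, since the switch can come well short of the distance to the bend.

Your two mornings per colony can already tell you where the noise lies. Fit a model with morning nested within colony. If mornings differ as much as colonies, conditions are the likely problem, so interleave two colonies each morning. If most variation is among ants, longer tracks should help most. If colonies with similar trails differ consistently, that may be real biology, and more colonies with perhaps 12 to 15 ants each will beat more ants per colony.

To recover the extra filming time, prebait the next colony the afternoon before and run a second arena in parallel. Try ten full recordings first to settle field size and duration.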